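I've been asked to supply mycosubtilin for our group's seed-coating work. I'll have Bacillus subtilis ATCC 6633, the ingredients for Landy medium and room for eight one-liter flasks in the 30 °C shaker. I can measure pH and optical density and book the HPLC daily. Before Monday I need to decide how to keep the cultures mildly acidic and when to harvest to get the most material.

The obvious move is to look up pKa values and take MES for a culture starting at pH 6.5. Here that would cost me most of my product. In Landy flasks of this strain, 100 mM MES yields about a sixth of the mycosubtilin that 100 mM MOPS does, so I'd need some six batches to do the work of one.

Could I rescue MES by correcting the pH as I go? No, because the reagent inhibits production even when pH stays fixed. Drift may contribute to the gap, and it's unclear whether the inhibitor is MES itself or a contaminant, but I don't need either answer to choose my medium.

First, I'll make Landy medium with 20.9 g/L MOPS free acid, giving 100 mM, and no MES. I won't try a blend or a smaller dose of MES, since it isn't established whether either avoids the penalty.

Second, I'll adjust it to pH 6.5, which gives more mycosubtilin than 7.0, then inoculate and shake at 30 °C. If I explore other starting values later, they will all get MOPS, and I'll watch for weak buffering near pH 6.

Third, I'll log pH and optical density at every sampling. I expect a drift of a little under one unit. MES would hold slightly tighter, but that is no reason to switch.

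Fourth, I'll quantify mycosubtilin and surfactin separately, continuing past 48 hours into days three and four. That is a practical way to choose the harvest. Under these conditions mycosubtilin holds up in stationary phase, whereas surfactin climbs steeply after about two days and can become the larger component. I'll aim to collect once mycosubtilin levels off, as waiting longer is likely just to add surfactin.

On Monday, all eight flasks get 100 mM MOPS at pH 6.5.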